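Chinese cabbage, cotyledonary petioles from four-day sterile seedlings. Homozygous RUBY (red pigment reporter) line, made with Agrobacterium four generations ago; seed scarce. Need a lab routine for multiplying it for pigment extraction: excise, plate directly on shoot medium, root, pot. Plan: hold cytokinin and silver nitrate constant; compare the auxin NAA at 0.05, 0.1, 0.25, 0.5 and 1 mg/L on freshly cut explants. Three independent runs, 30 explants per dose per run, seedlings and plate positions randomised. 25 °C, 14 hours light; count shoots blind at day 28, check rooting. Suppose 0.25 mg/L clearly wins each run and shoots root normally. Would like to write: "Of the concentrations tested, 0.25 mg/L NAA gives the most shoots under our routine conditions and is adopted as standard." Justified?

The claim is a narrow one, naming the best of five concentrations for one line under one routine, so the main issue is whether the test represents that routine. Freshly cut petioles may respond differently from precultured or cocultivated ones, because wound responses and their own auxin supply change over the first days. Here, however, production also uses freshly cut explants plated directly. The Agrobacterium step lies four seed generations back, and no infection or selection is involved in multiplication.

RUBY diverts tyrosine into pigment and could alter regeneration, but any such burden is already present in the tested material. Homozygosity removes segregation of the reporter as a source of variation. Likewise, NAA may be depleted over 28 days, and its best dose may depend on cytokinin and silver nitrate, but those conditions carry over unchanged into routine use.

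The numbers are adequate for a clear difference. Ninety explants per dose give a standard error of about five percentage points on the proportion responding, somewhat more if explants sharing a plate behave alike. Randomisation and blind counting address bias, and the same clear winner in three independent runs is hard to attribute to chance. The 450 explants cost at least 225 seedlings, which matters with scarce seed, but the resulting shoots can themselves supply plants.

The doses span twentyfold, and the winner has a poorer dose on either side. The true peak could lie at 0.2 or 0.3 mg/L, but the wording claims no exact optimum. A high count could conceal unusable shoots, although normal rooting answers that concern. Pigment yield per plant is unmeasured, and the sentence makes no claim about it.

On the supposed results, the statement is justified as written. I recommend running the comparison as planned and adopting 0.25 mg/L NAA on that outcome.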